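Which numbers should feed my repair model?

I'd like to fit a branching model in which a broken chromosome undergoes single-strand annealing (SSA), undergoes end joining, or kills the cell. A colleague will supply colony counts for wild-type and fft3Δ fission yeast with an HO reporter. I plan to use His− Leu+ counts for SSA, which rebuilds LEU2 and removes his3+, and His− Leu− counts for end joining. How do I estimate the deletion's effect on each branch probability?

Your end-joining input is the fft3Δ His− Leu− class, and most or all of those colonies carry the SSA product. They fail on the selective replica despite having it. A model fitted to those labels would shift probability from SSA to end joining and report a false switch.

Ask your colleague to purify 10–20 randomly chosen double negatives per strain from the nonselective plates, then sequence LEU2 and the HO site with parental and Leu+ controls. Wild type needs its own sample, since you can't assume it behaves like the mutant. A reconstructed marker without the intervening DNA identifies SSA. Only an observed end-joining junction supports the other branch, and amplification failures remain unassigned.

For each strain, use S + fD as the SSA count. Here S is the plate-scored SSA count, D is the double-negative count, and f is the fraction of tested clones with the SSA product. This assumes the sample represents D. Correct for uninduced background and carry the binomial interval for f through the fit.

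Estimate survival separately, and fit the repair branches to the sequence-corrected counts.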